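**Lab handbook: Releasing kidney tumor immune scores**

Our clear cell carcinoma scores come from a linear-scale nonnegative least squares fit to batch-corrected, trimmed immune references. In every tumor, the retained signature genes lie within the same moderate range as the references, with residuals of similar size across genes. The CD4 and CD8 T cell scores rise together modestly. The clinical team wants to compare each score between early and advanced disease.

1. Review the expression ranges and residuals. Similar cell types can trade signal when a few genes are so abundant in tumors that they control the squared error. Our tumors have no such genes, so that cause is absent.

2. Record the Pearson correlation between the CD4 and CD8 scores. A value of -0.3 or below is the heuristic warning for that artifact. Our positive correlation raises no flag.

3. Keep the existing gene set and fit. Repeatedly deleting each tumor's highest signature gene is a remedy for flagged fits, and here it would only discard useful markers.

4. Compare stages separately for each subset, using a rank-sum test or a regression with suitable covariates. This is appropriate because each coefficient is a relative abundance that can be compared across tumors of one cancer type.

5. Label the released columns as relative scores. Their scales differ between cell types and cancers, so dividing them does not give a CD4:CD8 cell ratio.

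6. Attach subset staining where available, since even a well-behaved fit benefits from independent measurement.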